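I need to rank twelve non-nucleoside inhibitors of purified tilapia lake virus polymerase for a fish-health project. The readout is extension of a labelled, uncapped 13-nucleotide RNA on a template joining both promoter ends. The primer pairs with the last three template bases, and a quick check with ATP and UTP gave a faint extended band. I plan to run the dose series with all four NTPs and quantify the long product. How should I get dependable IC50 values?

Settle the primer before using any compound, because yours may give no signal with all four NTPs.

Counting from the template's 3′ end, this enzyme holds base 1 at −1, base 2 at +1 (the incoming nucleotide site), and base 3 in a separate pocket. A third match looks more stable but seats the primer poorly. CTP pairs with base 2 and probably outcompetes such a primer, and your check omitted CTP. This explanation rests on limited qualitative gels and structures, so test it yourself.

1. Order a primer with two matches, ending opposite base 2. Keep the rest unchanged, which makes it 12 nucleotides long.

2. Run both primers with ATP and UTP, then with CTP added, then with all four NTPs. This is the deciding comparison. Reject a primer whose product vanishes instead of lengthening.

3. Include a no-primer reaction with a labelled NTP. It may be blank even with healthy enzyme, since CTP can bind without starting detectable synthesis. Confirm activity with a dinucleotide complementary to bases 1 and 2.

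4. Withhold a nucleotide to check the register. Product length equals primer length plus the last template position copied, minus the overlap. A stall after position 8 would give 12 + 8 − 2 = 18 nucleotides. Misincorporation can add bands about two nucleotides longer.

5. Decide which bands to count. Your joined template may give two long products about ten nucleotides apart, possibly from stopping before or reading through the bound 5′ hook. Sum the same bands in every lane.

6. With the validated primer, choose a time at which product still accumulates linearly. Run replicate dose series at fixed NTP and solvent concentrations, subtract the no-enzyme background, and normalise to solvent alone. Fit fractional activity = 1/(1 + ([I]/IC50)^h), where [I] is inhibitor concentration and h is the slope, and rank the compounds with confidence intervals.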